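# Stain GAG-deficient cells before trusting them as a binding control

A stock of glycosaminoglycan (GAG)-deficient CHO cells can contain cells that make heparan sulfate (HS), even at low passage. These can rise from about a third of the culture to nine-tenths in two weeks, ruining the negative control. Stain at the passage you assay.

If a fraction f of the mutant culture binds like the parent, the difference in mean signal shrinks to (1 − f) times its true size. At f = 0.9, a tenth remains, so a GAG-binding ligand can look GAG-independent.

The positive cells might come from contamination, a nonclonal origin or a later genetic change. Staining detects them whatever their source.

Anyone using such a control should stain mutant and parent with an anti-HS antibody, including a viability dye and a secondary-only control, after letting trypsinised cells recover for an hour. Inspect the mutant's flow cytometry histogram for a positive subpopulation.

If the mutant is uniformly negative and the parent positive, the usual comparison is sound. For a mixed stock, subcloning is workable, though not shown to be better than a verified replacement.

1. Seed 0.5–1 cell per well and confirm single colonies by microscopy.
2. Stain about twenty clones, then freeze a negative and a positive one early. Clones can stay stable for months.
3. Measure ligand binding to both on ice by flow cytometry. Subtract each clone's unstained median fluorescence, then subtract the negative clone's value from the positive clone's to estimate GAG-dependent binding.

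Expect cationic peptides to bind more to the positive clone, with some binding remaining on the negative one. This is not a like-for-like test of HS. The mutation also blocks chondroitin and dermatan sulfate synthesis, which the stain does not check, and the clones may differ in other ways.

A workable cross-check is to add soluble heparin (0.3–3 µg) or HS (1–3 µg) together with 0.24 nmol peptide per 100,000 cells. Both reduce a strong binder's signal. Hyaluronan, the unsulfated comparator, does not, although it also differs in size and backbone. Weaker binders can prefer positive cells without clear inhibition, so failed competition does not exclude GAG binding.

The takeover is known from one stock of pgsB-618 and need not mean that the line itself is unstable. Check other stocks and deficient lines before relying on them. The binding pattern holds for lysine-rich peptides, so confirm it before extending it to full-length proteins.

By default, stain at the passage you assay, and subclone or replace a mixed stock before drawing any conclusion about GAG dependence.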